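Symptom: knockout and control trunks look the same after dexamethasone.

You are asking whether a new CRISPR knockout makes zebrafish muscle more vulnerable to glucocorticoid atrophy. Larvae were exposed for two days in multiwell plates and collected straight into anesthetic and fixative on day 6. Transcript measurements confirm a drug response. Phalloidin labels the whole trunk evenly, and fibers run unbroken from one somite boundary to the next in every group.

Likely cause: Quiet larvae probably generate too little tension to dislodge fragile fibers, so immediate fixation can conceal a genotype difference.

Remedy: Dose a fresh batch, then stimulate swimming with one hour at 39 °C. Withhold anesthetic until heating finishes, fix at once, and compare blinded detachment counts. Include vehicle and 28.5 °C controls for each genotype, and confirm that knockouts swim as much as controls. Treat these lightly tested settings as provisional, checking that drugged wild types show mild damage while vehicle fish remain almost intact. Cut the time if larvae die.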